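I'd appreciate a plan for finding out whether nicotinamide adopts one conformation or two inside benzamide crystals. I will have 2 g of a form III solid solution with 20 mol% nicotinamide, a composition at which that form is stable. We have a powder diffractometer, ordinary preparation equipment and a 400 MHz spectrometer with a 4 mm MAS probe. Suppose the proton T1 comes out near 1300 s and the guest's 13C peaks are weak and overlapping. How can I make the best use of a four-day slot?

Aim to shorten T1 before you start averaging. As it stands, four days buys about 200 scans, and you may need tens of thousands. Dry milling with copper(II) chloride can take this solid's T1 to around 1 s with no structural change detectable by diffraction. You don't need to dissolve or co-crystallize anything. The evidence is thin, so test it first.

1. Keep 1 g untreated, since doped powder stays contaminated.

2. To 500 mg, add 1.6 mol% anhydrous CuCl2, about 9 mg. Ball-mill without solvent at 30 Hz for 30 minutes.

3. Mill the other 500 mg identically without copper. Paramagnetic relaxation is a likely explanation for the speed-up, but milling damage may provide much of it.

4. Check both powder patterns against the untreated solid. Your form has the advantage that grinding produces it when enough nicotinamide is present.

5. Measure both proton T1 values, including long delays to reveal any slowly relaxing fraction. Compare linewidths and signal in short carbon spectra, as any penalty from copper isn't established.

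6. If a pattern changes or new NMR peaks appear, mill more gently or return to untreated material. If both portions remain slow, try another loading or dopant, or accept long delays.

7. If milling alone is sufficient, leave out the copper. If only the doped portion is fast and it keeps its structure and resolution, select it.

8. Spin at 12 kHz and set the recycle delay to 1.3 times the new T1. With your field and probe, 36,200 scans can suffice to deconvolute two conformers, taking about 13 hours if T1 is 1 s.

An unchanged pattern can hide a small amorphous fraction or modestly shifted populations. Fit the guest peaks to decide whether two components are needed, and confirm their proportions independently before basing a conclusion on the ratio.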